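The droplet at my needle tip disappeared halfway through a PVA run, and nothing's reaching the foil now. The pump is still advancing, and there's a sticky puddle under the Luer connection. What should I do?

Your PVA is almost certainly leaking out at the Luer connection before it can reach the tip. Most likely, dried PVA has plugged the needle and the pressure has opened the joint. Otherwise, the fitting has worked loose or cracked. A fresh needle, firmly seated, usually fixes it.

1. Switch off the high voltage, stop the pump, and ground the needle to discharge it before touching anything. The puddle conducts electricity too.
2. Back off the pusher block to release the pressure, then remove the needle with a tissue around the joint, wearing gloves and eye protection.
3. Gently push water through the old needle with a spare syringe. Strong resistance means a clog, while seepage at the hub suggests a crack. If it flows cleanly, the joint was probably loose or the original syringe tip is damaged.
4. Clean and dry the syringe tip, since PVA on the taper lets the hub slip, and fit a new blunt needle. Change to a new Luer lock syringe if yours is damaged or a slip fit.
5. Wipe up the puddle with warm water and dry everything, including the high voltage clip, so current can't track along the residue.
6. With the voltage off, prime until a droplet appears, then pump for a few minutes with a dry tissue under the joint. If it stays dry, remove it and restart at your usual settings.

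If it blocks again, look at where the plug forms. A crust at the tip means drying, so reduce drafts across the needle and raise the feed slightly or lower the voltage to keep a small droplet there. Gel specks in the syringe mean poorly dissolved PVA, so stir it covered at 85 to 90 °C until clear, then cool and filter it. If the solution is smooth but very thick, a shorter, wider needle (18 to 20 gauge) will cut the pressure.

You can keep collecting on the same foil if it wasn't splashed. The pump's volume reading now includes the leak, so judge the amount deposited by mat weight or thickness.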